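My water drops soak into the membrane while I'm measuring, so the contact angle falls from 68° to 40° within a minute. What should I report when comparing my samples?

Report the initial apparent contact angle, taken at the same early time for every sample, such as one second after deposition. The later fall largely reflects absorption, so 40° is not an equilibrium value.

- Record video and use identical drop volumes, around 2 µL, on samples dried the same way.
- Give the mean and standard deviation from at least five fresh spots, ideally across three sheets.
- Include angle versus time curves to compare uptake, remembering that pore size and roughness matter as well as chemistry.

If you already have videos, just extract the matching frames. If any samples absorb too quickly for a reliable reading, use the captive bubble method for the whole set, which also better represents a wet membrane in service.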